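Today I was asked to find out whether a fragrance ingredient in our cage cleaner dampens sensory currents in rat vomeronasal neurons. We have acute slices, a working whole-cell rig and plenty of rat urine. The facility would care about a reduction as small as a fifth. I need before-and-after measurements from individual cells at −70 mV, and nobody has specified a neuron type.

I need a large control current above all. In mice, diluted urine gives a few picoamperes, so losing a fifth would vanish into noise. Mouse apical neurons that respond to 10 nM 17β-estradiol 3,17-disulfate (E1050) can give around 500 pA, leaving a 100 pA change to measure. That evidence is slim and may not transfer to rats. I will therefore screen apical cells with E1050 first, expecting few responders. If their currents prove large and stable, I will calculate 1 − I(ingredient)/I(control) in each one and check washout.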